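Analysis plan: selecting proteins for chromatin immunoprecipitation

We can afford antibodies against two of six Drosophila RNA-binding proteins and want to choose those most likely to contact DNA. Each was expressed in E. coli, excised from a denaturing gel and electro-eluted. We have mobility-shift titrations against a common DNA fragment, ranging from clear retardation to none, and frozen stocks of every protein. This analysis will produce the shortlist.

Ranking the existing shifts is the obvious approach, but host RNA can survive denaturing purification and make good DNA binders look inactive. We will therefore repeat each titration with paired RNase-digested and mock-digested aliquots, alongside RNase-plus-DNA and probe-free controls.

No candidate will be rejected until its digested aliquot proves soluble and RNA-free by gel and A260/280 (about 0.5–0.7 after cleanup). Where RNA persists or protein precipitates, we will try anion exchange or on-column urea washing and refolding. Rankings will use RNA-free material and indicate only in vitro capacity.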